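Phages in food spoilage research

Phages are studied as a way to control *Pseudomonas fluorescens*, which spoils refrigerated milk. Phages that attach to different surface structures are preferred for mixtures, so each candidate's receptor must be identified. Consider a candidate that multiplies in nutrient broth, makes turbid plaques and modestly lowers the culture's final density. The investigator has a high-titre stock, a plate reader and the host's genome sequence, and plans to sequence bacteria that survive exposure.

Survivors are informative only when the phage removes the sensitive majority. Because the bacterial surface changes with nutrition and growth phase, a broth that permits phage multiplication may still leave most cells with too little receptor to be killed. These cells outnumber any mutants. The choice of medium therefore comes first and matters most.

1. Prepare the usual broth and alternatives such as MOPS minimal medium with 20 mM acetate, calcium and iron. Inoculate each at 10⁵ CFU/mL, with and without one phage per cell. Record optical density for 24 hours at a temperature suited to the host.
2. Express the area under each infected curve as a fraction of its control's. Adopt a medium with a small fraction and visible clearing for every later stage, including precultures and validation.
3. Dilute a culture at OD600 0.5 into 90 wells. Each should hold 200 µL, containing 10⁸ PFU and initially 10⁴–10⁵ cells. Seal and shake, allowing 36–48 hours in minimal medium.
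4. Calculate mutant frequency as −ln(K/90)/N, where K is the number of clear wells and N is cells per well. Vary N until K lies between 20 and 80. If no well stays clear, retest survivors. Use fewer cells if they are resistant, and reconsider the conditions if they are sensitive.
5. Purify survivors from independent cultures through three streaks, confirm resistance, and compare their genomes with the parent's.
6. Measure unbound phage after ten minutes at one phage per hundred cells. Unlike the parent, a receptor mutant should bind almost none. Supplying the intact gene should restore binding and plaque formation.

Minimal medium is not always superior, and rich medium should be kept whenever it gives clearing. The evidence covers two related phages on one *P. aeruginosa* strain, with mixed findings from other laboratories. Readers should treat the first two steps as a test of whether the approach suits their own organism.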